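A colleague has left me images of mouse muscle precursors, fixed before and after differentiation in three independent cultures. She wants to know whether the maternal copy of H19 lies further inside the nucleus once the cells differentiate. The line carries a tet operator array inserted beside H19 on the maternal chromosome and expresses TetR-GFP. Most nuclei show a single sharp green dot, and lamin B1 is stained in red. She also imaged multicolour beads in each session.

One dot standing for one H19 allele makes me check what is glowing. If it were the transcript, I would need RNA–DNA FISH before interpreting its position, because H19 RNA can form a convincing focus away from both copies of the gene. Here the dot is TetR-GFP bound to operator DNA in the chromosome itself. It stays with the locus wherever the RNA ends up, and the insertion tells me which parent's copy I am seeing. I can go straight to the ordinary position analysis.

1. I'll hide the condition labels, confirm the voxel dimensions, and use the beads to correct any offset between the green and red channels.

2. I'll reconstruct each nuclear surface from the lamin stain, dropping nuclei that are cut off by the edge of the stack.

3. I'll find each dot's centre in three dimensions, using the same detection settings throughout. Nuclei with no dot, or with a close doublet that could be a replicated locus, will be counted separately.

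4. I'll calculate the distance from that centre to the closest point on the nuclear surface as d = √(Δx² + Δy² + Δz²), with every coordinate in micrometres.

5. Differentiation may alter nuclear size and shape, so I'll record volume and height too. I'll also express each position as the fraction of the nuclear volume that lies closer to the surface than the dot does. Values near zero will mean peripheral, and values near one will mean deep inside.

6. I'll plot both measures for each culture and compare the conditions, treating the independent cultures as my replicates.

My report will give the change in position of the tagged maternal H19 locus, with its uncertainty. The images she has already collected are enough for that, and no further hybridization is needed.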